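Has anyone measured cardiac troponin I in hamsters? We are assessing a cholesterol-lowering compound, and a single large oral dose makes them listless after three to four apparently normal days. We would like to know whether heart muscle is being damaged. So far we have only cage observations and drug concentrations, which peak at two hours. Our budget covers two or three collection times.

Best answer: Most people would bleed at the drug peak and again at illness. That can bracket the entire troponin rise, since release may begin later than the peak and end before signs, with damage persisting. Choose roughly 24 and 48 hours, and spend your third collection at 6–8 hours, always alongside vehicle controls. Ordinary histology is no safety net, because injured hearts can look normal. Experience is mixed on whether troponin subsides after 36 hours or persists at 48, and hamsters may differ again, so verify with a pilot time course.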